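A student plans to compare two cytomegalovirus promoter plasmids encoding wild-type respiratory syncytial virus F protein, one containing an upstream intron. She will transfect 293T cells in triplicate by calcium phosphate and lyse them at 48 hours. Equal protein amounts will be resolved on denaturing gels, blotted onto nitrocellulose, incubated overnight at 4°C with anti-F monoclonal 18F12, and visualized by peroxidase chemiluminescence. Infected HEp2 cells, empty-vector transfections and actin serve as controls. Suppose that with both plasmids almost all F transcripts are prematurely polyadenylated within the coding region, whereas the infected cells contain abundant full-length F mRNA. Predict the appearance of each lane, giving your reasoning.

I start with what makes a band: enough protein carrying the 18F12 epitope has to accumulate in the lysate. A transcript polyadenylated within the coding region cannot encode full-length F and usually lacks a stop codon, so both it and its product tend to be destroyed by nonstop surveillance. Any surviving fragment would lack the membrane anchor and might lack the epitope too. An upstream intron can improve expression, but here almost all transcripts are truncated with either plasmid, so it has very little intact message to boost.

Could the lanes be blank for another reason? A poor antibody, or an epitope lost on denaturation, would do it, but that would also blank the infected lane, which carries the same protein through the same procedure. That control settles whether detection works. I also wonder whether F could be unstable without other viral proteins. It would have to be degraded almost completely to erase a good signal, and F can fold and reach the surface on its own when supplied from a suitable message. I see no reason to invoke that when the RNA defect already predicts the absence.

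I therefore expect strong F signal in the infected HEp2 lane. Under reducing conditions, that means mainly F1 at roughly 50 kDa, assuming the epitope lies in that subunit, perhaps with some F0 precursor near 70 kDa. Without reduction, linked F1 and F2 should run near 70 kDa, possibly with larger oligomers. Both plasmids should give no detectable F in all three replicates, or at most a trace on long exposure, more plausibly with the intron. They should resemble the empty-vector lanes, which will show only background. Actin should appear near 42 kDa in every lane, at similar intensity across the 293T samples.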